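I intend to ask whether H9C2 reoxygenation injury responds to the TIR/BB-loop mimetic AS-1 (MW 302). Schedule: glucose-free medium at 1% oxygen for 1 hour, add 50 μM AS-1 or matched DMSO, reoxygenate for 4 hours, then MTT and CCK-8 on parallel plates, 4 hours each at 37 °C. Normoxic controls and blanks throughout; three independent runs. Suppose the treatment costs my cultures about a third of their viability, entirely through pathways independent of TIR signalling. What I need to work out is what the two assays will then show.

Both assays report cellular reducing activity, so we should ask what could change that besides survival. We'll take the one-third loss to be the hypoxia/reoxygenation injury.

Could AS-1 create colour itself? It is a small amide mimetic without an obvious reducing group or visible absorbance, so at 50 μM it is unlikely to supply anything approaching the missing third of the signal. Compound-containing blanks would reveal this, and the solvent is matched.

Could metabolism distort the count? Glucose starvation lowers tetrazolium reduction even in living cells, but provided we reoxygenate in normal glucose-containing medium, four hours should largely restore it. Keeping cells glucose-free would exaggerate the loss in both injured groups. The four-hour dye incubation also extends reoxygenation, but equally with drug and vehicle, so it should not create a rescue.

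With no TIR-dependent injury for AS-1 to block, we expect both MTT and CCK-8 to read roughly 65 to 70% of the normoxic control, with AS-1 and DMSO wells indistinguishable. Normoxic wells given AS-1 should stay near 100%. The two assays may differ by a few points, but both should show injury without protection.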